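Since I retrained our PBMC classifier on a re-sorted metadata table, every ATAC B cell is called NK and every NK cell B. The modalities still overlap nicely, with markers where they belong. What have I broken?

You've most likely broken the mapping between class numbers and names. A clean reciprocal swap suggests that the labels were encoded in order of first appearance, the re-sort changed that order, and predictions are being decoded with the old list. The embedding would look fine because only the names are wrong.

Run the retrained classifier on the RNA reference through the same prediction code, and compare its calls with MS4A1 and CD79A for B cells and GNLY and NKG7 for NK cells. Then work through these possibilities:

1. If the RNA predictions are swapped but the training labels match the markers, the decoder is stale. Look for a hardcoded name list, an old saved encoder, or code that renames factor levels by position. Take the names from the fitted model or its own encoder, such as classes_ in scikit-learn. You shouldn't need to retrain.

2. If the training labels themselves disagree with the markers, they were attached by position. Re-sorting a table with one row per cluster can produce exactly this swap, whereas misaligning a table with one row per cell usually scrambles several types. Join on cluster ID or barcode and retrain.

3. If the RNA labels and predictions are both right, the problem is confined to the ATAC step. Check for a separate lookup table or probability columns being named in the old order.

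If nothing turns up, retrain on the original table with the same seed and compare the class order and labels per barcode between runs. Avoid simply renaming the two outputs, since rarer classes could have swapped too. A cross-tabulation of old and new predictions will reveal that.

Once it's fixed, save the encoder with the model and assert that the metadata barcodes match the matrix order before training.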